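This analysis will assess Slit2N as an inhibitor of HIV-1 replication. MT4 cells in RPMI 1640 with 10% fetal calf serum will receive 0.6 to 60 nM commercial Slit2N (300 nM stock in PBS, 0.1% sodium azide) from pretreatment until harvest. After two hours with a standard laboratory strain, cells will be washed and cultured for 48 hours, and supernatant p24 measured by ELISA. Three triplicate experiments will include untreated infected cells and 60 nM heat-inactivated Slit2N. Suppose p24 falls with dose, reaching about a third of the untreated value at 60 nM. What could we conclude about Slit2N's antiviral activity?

Your p24 readout depends on how many healthy cells are making virus, so it matters what accompanies the protein. Reaching 60 nM from a 300 nM stock makes the culture one fifth stock, giving 0.02% sodium azide, or about 3 mM. Azide inhibits cytochrome c oxidase, and millimolar exposure for 48 hours is likely to slow or kill rapidly dividing MT4 cells enough to account for much or all of a threefold drop. It also rises in step with Slit2N, from about 30 µM at the lowest dose, so it can mimic a dose response. Diluting the medium with 20% PBS is a smaller effect in the same direction.

Your heat-inactivated sample is the informative comparison, because azide survives heating. I expect it to lower p24 too. If it instead stays near untreated levels, that would implicate a heat-sensitive component, although you would still need to exclude reduced cell growth.

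The fall relative to untreated cells therefore would not establish antiviral activity, and azide toxicity is the likeliest explanation. Desalt the protein or buy it azide-free, match the vehicle across doses, and count viable cells in parallel infected and uninfected cultures. Only a p24 reduction that persists with cell growth intact would support inhibition by Slit2N.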